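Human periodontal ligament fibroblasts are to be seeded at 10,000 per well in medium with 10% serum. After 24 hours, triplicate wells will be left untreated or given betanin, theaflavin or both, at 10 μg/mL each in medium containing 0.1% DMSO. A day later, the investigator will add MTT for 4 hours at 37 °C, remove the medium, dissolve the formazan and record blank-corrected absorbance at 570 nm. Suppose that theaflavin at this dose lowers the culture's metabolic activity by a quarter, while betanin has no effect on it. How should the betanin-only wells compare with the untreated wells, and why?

The MTT assay was developed on cultured mammalian cells. It assumes that cells perform the reduction, that formazan survives medium removal, and that nothing else absorbs appreciably at 570 nm. Adherent fibroblasts suit it well, but betanin is both a red pigment and an antioxidant, so it could inflate the reading.

Its absorption peaks near 535 nm and extends to 570 nm. However, 10 μg/mL is only about 18 μM, and this water-soluble pigment leaves with the medium, so carryover should contribute roughly a hundredth of an absorbance unit or less. Direct MTT reduction would matter only if much of the betanin survived and reacted efficiently. That is unlikely after a day of degradation in warm, neutral medium, and a cell-free betanin well would reveal it.

The solvent is another consideration, since untreated wells may lack DMSO. Appreciable suppression of fibroblast metabolism over 24 hours generally requires concentrations around 1% or more, roughly ten times the level used. Any effect at 0.1% should fall within well-to-well scatter, far short of theaflavin's 25% reduction.

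The betanin-only wells should therefore give about the same blank-corrected absorbance as the untreated wells, close to 100% of control. Their cells retain the same metabolic activity and make the same amount of formazan, and neither the pigment nor the solvent should shift the reading materially.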